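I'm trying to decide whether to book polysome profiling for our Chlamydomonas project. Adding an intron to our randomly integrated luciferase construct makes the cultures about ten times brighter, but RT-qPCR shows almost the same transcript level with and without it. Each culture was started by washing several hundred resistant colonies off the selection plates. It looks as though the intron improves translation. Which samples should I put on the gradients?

Hold the booking, because those cultures cannot yet establish a translational effect. Plate washes are often dominated by silent transformants. The remaining transcript may barely exceed RT-qPCR background, so unequal constructs look alike while the more sensitive luciferase assay tells them apart.

First, array about 160 random colonies per construct and grow them for three days in TAP. Measure luminescence, subtract the parent, normalize to chlorophyll, and count the positives. If they are scarce, expand the five brightest of each construct, retest them, and combine equal cell numbers for DNase-treated RNA. Calculate 2^(−ΔΔCq) against a reference gene and the intronless construct, and repeat with independent transformations. Label this a comparison of top expressers, with the positive fractions and your original pool activities alongside.

This explanation is not firmly established and may not apply in every lab, so compare your old and new Cq values with parental and no-reverse-transcriptase controls. If mRNA now rises in step with light, transcript abundance may explain the gain. If activity still far outruns well-measured mRNA, put those clones on gradients.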